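Surface profiling is meant to confirm that a moulded microchannel is deep enough to carry fluid. In a water-softening polymer composite, however, channels that profile well can lose much of their depth during soaking and heat sealing.

Fluorescence energy transfer likewise confirms that two fusion proteins associate in nerve terminals. The signal persists when cutting a third protein blocks release, probably because the remaining two still pair. Both measurements certify a prerequisite and leave the outcome open.

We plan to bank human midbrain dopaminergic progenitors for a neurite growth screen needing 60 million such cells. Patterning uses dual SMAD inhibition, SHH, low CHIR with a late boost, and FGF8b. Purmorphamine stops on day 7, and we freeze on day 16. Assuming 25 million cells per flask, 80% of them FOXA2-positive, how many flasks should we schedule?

The tempting answer, three, converts a prerequisite into a yield, and so counts every later failure as a success.

| Case | Prerequisite seen | Outcome needed |
|---|---|---|
| Channel | Moulded depth | Flow after sealing |
| Terminal | Protein association | Release |
| Progenitor | FOXA2 | Midbrain identity, including EN1 |

The bank could therefore fall well short.

Settle Hedgehog exposure before flask numbers. For reasons still unknown, prolonging purmorphamine can enlarge the EN1-positive population while FOXA2, LMX1A and OTX2 percentages hold steady. In three pilot differentiations, compare the planned schedule with 2 µM on days 1 to 16. Take the one with the higher EN1/LMX1A double-positive fraction and preserved FOXA2 and OTX2. Then divide 60 million by its viable double-positive yield per flask after thawing, rounding up.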